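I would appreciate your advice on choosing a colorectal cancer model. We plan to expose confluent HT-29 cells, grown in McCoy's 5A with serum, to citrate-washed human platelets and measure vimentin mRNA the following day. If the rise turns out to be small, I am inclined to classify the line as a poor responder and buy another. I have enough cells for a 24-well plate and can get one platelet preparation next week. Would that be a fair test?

I would add one comparison before giving up on the line, because ordinary medium does not always reveal the full response to platelets. In confluent TE11A esophageal carcinoma cells in serum-containing DMEM, the calcium chelator EGTA at 2 mM boosts platelet-induced vimentin mRNA and leaves the baseline untouched. That benefit has not been established for HT-29 cells or McCoy's medium, so use your plate to find out whether it applies.

1. Find the calcium concentration on your supplier's formulation sheet. EGTA binds calcium approximately one to one, so start at the same molarity and adjust from there if needed. Do not simply copy 2 mM, which was matched to DMEM's 1.8 mM calcium. Do not round up generously either, since the TE11A response almost disappears above 3 mM.
2. Divide the plate into four groups of replicate wells: medium alone, medium with platelets, EGTA alone, and EGTA with platelets. Use the same platelet preparation throughout.
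3. Once the cells are confluent, replace the medium and add EGTA to its two groups. The tetrasodium salt will do.
4. Add the platelets immediately. About 2 × 10⁷/mL works with TE11A and is where I would begin.
5. Leave everything on for 18–20 hours, then rinse off the platelets and extract RNA.
6. Calculate normalized vimentin induction against the no-platelet group in the same medium. Also compare EGTA alone with medium alone, to see whether the chelator shifts the baseline.

Look at starting expression when you interpret the result, because EGTA does not promise a large fold change. TE11, the parent of TE11A, begins with far more vimentin and shows only a small fold rise even with it.

Carry EGTA forward if it increases induction beyond the variation among replicates without moving the baseline. Make your purchasing decision once you have both conditions in front of you.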